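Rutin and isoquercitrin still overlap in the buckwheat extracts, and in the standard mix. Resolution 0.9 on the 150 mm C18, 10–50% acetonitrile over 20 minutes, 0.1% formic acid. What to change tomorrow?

Flatten the gradient first, since 2% per minute is steep for this pair.

1. Run the standard mix at 14 to 22% acetonitrile over 20 minutes, keeping the formic acid. Follow with a 90% wash and ten column volumes of re-equilibration. Aim for resolution of at least 1.5.
2. Inject 5 µL or less in solvent close to the starting mobile phase, because strong methanol broadens peaks.
3. If they still overlap, try an isocratic hold near 16%, comparing 25 and 40 °C.
4. Failing that, change selectivity with methanol, about 30 to 50% over 20 minutes, or a phenyl-hexyl column. Confirm elution order with single standards, as it can reverse.

Finish by checking a real extract, since buckwheat's large rutin peak can swamp isoquercitrin and may need diluting.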